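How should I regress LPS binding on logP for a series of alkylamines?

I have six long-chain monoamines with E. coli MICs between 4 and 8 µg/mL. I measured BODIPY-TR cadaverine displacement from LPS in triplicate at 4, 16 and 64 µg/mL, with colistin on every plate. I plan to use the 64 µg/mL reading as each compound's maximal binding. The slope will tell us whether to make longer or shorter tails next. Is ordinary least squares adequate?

That regression could give you a slope with the wrong sign. Your chosen dose is 8 to 16 times the MIC, and fluorescence with such amines can start dropping at roughly twice the MIC. The suspected cause is probe self-quenching in mixed amine–LPS micelles, which LPS-free blanks cannot reveal. If longer tails quench more, they will look like poorer binders.

Repair the binding values first. The evidence for where curves turn is slim, so titrate your least and most lipophilic compounds to four times their MICs with LPS present. Under identical conditions, rerun all six at one eighth, one quarter, one half and one times the MIC, going lower if the pilot peaks sooner.

Score each well as 100 × (F − F0)/(Fref − F0), where F is its fluorescence, F0 is the LPS–probe baseline and Fref is the signal with excess colistin. Show any points that decline beyond triplicate scatter, but exclude them from binding fits. A peak is not maximal binding either.

Then choose one molar concentration at which all six curves are rising, and regress that response on logP.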